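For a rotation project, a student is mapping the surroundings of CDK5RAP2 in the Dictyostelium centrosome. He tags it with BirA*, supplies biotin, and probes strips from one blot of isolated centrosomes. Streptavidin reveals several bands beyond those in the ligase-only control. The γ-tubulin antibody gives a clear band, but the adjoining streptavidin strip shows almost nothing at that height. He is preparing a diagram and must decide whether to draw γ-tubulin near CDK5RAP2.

**1. What is the usual interpretation, and where does it fail?**

One would normally place a barely labeled protein far from the bait. However, band strength is approximately the product of the amount nearby, a proximity factor and the protein's readiness to accept biotin. Dictyostelium γ-tubulin is a poor acceptor, so its faint signal cannot establish that it is distant.

**2. Which experiment should decide the drawing?**

He should put BirA* on γ-tubulin, verify that it reaches the centrosome, and repeat the aligned strips with the same control. He should expect strong labeling of CDK5RAP2, a faint fusion and little or no labeling of untagged γ-tubulin. That combination would show that the ligase works and point to its carrier being a poor substrate. Strong self-labeling would instead raise questions about tag position or abundance.

**3. How much may he conclude?**

Strong, specific labeling in either direction justifies drawing the proteins as neighbors, although it establishes neither direct contact nor an exact distance. Two negatives would be inconclusive. The evidence for γ-tubulin's behavior is qualitative and limited to this organism, so other cases need their own bait swap.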